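Sparse growth on agar lacking cysteine normally disqualifies a water isolate as Legionella pneumophila. Yet some real isolates grow this way and fail the confirming antibody test too. Nobody knows why, but species-specific PCR identifies them.

Gene editors likewise overlook useful nicking guides by searching only beside NGG, the DNA motif Cas9 prefers, although the weaker NAG can suffice. In each case, a filter fitted to typical successes removes an unusual class wholesale.

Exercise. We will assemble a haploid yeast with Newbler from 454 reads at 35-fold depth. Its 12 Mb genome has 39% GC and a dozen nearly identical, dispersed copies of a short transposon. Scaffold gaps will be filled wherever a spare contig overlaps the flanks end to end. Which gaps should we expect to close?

Solution. End-to-end agreement is our cysteine test or NGG, and the unusual candidate is a contig built from many loci. In bacterial assemblies, its tip often continues into one locus's flank and mismatches elsewhere. Suspect the same in yeast: gaps with unique bridges should close, while many transposon gaps will probably remain, looking like missing data.

Check by aligning each flank's last 1,000 bases locally against the contigs. Look for overlaps above 95% identity whose leftover tips match another gap's flank. Accept those that point correctly into the gap. Admission alone would import misplaced sequence, so cut off the disagreeing tip, preserve the unique flank, and count the overlap once.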